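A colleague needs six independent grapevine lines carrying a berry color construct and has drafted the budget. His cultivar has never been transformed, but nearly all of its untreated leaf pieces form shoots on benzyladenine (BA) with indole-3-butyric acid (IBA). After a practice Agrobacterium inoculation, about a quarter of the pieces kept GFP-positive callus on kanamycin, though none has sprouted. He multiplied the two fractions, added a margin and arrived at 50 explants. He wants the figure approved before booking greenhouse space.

This budget promises six lines from an experiment that could easily give none. The multiplication assumes that infected cells under selection regenerate like untreated leaves, but they may need different hormones, and extra IBA may not help.

Fund a medium screen first, using inoculated explants on kanamycin. Compare indole-3-acetic acid (IAA) with IBA, each at 0.1–0.5 mg/L in steps of 0.1, against BA at 1.5, 2.0, 2.5 and 3.0 mg/L. If leaves are scarce, test 2.5 mg/L BA with 0.4 mg/L IAA, its neighboring doses and a small control on his recipe. That starting point rests on few shoots from one cultivar, so it needs checking in his.

Keep each combination from preculture through shoot formation. Give it about 150 explants over at least four plates and several infection batches, and rank by independent GFP-positive shoots per inoculated explant.

Then budget from the winner's yield of rooted, molecularly confirmed plants. Even at an optimistic 2%, six lines take 300 explants on average. The greenhouse booking should wait.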